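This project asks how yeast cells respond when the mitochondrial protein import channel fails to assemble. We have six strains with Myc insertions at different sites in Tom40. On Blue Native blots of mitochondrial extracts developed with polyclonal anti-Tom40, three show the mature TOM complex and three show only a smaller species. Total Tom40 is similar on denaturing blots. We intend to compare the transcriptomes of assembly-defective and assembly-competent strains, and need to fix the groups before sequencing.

Group assignment governs every later result, so it will not rest on the existing blot. A serum may recognize a small Tom40 species yet miss the mature complex if the insertion alters some epitopes and partner subunits conceal others. Mislabeling such a strain would dilute a real response or attribute an unrelated one to failed assembly.

Delivery. We will fractionate cells and test protease accessibility in isolated mitochondria, using an intermembrane space protein as the protected control. We will also compare detergent supernatants and pellets, since insoluble Tom40 never enters the gel.

Detection. Each extract will supply twin native blots for anti-Tom40 and anti-Myc. Controls will be untagged wild type and a functional strain tagged at another site. Tom40 is essential, so no null is available. Both antibodies will be titrated under native conditions and imaged at several exposures.

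Function. Anti-Myc may also fail, so every strain will be tested for precursor import and complementation at native expression. Bilayer recordings will use purified material, because crude fractions would require a null. We will seek wild-type conductance among at least 100 insertions from three or more membranes. Tom40 can conduct on its own, so a normal pore will not prove assembly.

Conflicts. We will examine discordant strains by second-dimension SDS blotting or gel-slice mass spectrometry. Their usefulness for this problem is not established, and we will first try them on the controls.

Grouping. A strain counts as defective in assembly or stability only when both antibodies find just smaller species and import is correspondingly altered. A specific mature band with either antibody, together with normal function, places it in the comparison group. All others remain unclassified, including possible partial defects.

Expression analysis. We will contrast the two groups with replicates nested within strain, postponing sequencing if either group is empty. Band intensity will not serve as a measure of assembled fraction, and our interpretation will allow for indirect effects of the insertions.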